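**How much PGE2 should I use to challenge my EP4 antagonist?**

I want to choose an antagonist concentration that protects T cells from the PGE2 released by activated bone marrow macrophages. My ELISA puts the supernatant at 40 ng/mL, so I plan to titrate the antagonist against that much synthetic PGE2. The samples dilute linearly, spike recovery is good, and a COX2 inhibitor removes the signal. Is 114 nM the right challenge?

**Best answer**

Your conversion is right, but verify the 40 ng/mL by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISAs can read notably high in activated macrophage medium, probably because the antibody also binds other cyclooxygenase products. An inflated challenge could make you choose more antagonist than you need.

Your controls leave this possibility open. Cross-reacting lipids can dilute in parallel and leave spike recovery intact, and the inhibitor suppresses them along with PGE2.

Here is what you or a lipidomics core should do.

1. Remove the cells and immediately snap-freeze the supernatant as paired aliquots, one for each assay.
2. Add a known 2–3 ng of deuterated PGE2-d4 per 1 mL to the LC-MS/MS aliquot. Doing so before extraction corrects for losses.
3. Extract with acidified isopropanol and hexane, again with hexane, and lastly with chloroform and methanol. Dry the pooled organic layers and redissolve them in 100 µL methanol.
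4. Run a C18 separation with negative-mode detection, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. **Confirm with authentic standards that PGD2 separates from PGE2**, because it gives the same transition.
5. Keep peaks with a signal-to-noise ratio of at least five and at least seven points across them. Check medium blanks and known PGE2 spikes too.
6. Convert the PGE2/PGE2-d4 area ratio to nanograms with standards from the same run. Divide by the original volume in mL, then multiply by 2.84 to get your challenge in nM.

Experience varies between labs, so your kit may be fine. Find out by dividing ELISA by LC-MS/MS for each pair and seeing whether the ratios are near one. Don't reuse them for other cells or treatments.

Without LC-MS/MS, report immunoreactive prostaglandins and regard 114 nM as a probable ceiling. Test the antagonist against threefold PGE2 dilutions spanning a hundredfold range, calling none of them a matched dose.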